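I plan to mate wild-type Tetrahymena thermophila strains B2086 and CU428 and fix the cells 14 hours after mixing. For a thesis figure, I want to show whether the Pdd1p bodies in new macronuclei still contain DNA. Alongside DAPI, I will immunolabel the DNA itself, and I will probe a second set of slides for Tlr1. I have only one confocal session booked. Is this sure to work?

Your plan is sound for showing that DNA is present. In wild-type cells at this stage, the bodies take on little DAPI fluorescence, yet an anti-DNA antibody labels them intensely. That result isn't established for every antibody or fixation, so check your reagents before the confocal session.

Prepare one slide with DNase treatment and another with the anti-DNA antibody left out. The signal in the antibody channel should vanish from both. If it persists, find the source before calling it DNA.

Keep your 14-hour fixation, because most exconjugants lose Pdd1p staining within the next hour. Select bodies by their discrete Pdd1p signal, then compare each with the surrounding nucleus in both DNA channels. For your second set, hybridize with Cy3-labeled Tlr1 first and immunostain for Pdd1p afterward. Overlap places that element in the bodies, without telling you whether it has been excised.

Neither stain is a validated gauge of DNA concentration here. Go ahead with the experiment, and write the legend in terms of DNA presence and relative staining.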